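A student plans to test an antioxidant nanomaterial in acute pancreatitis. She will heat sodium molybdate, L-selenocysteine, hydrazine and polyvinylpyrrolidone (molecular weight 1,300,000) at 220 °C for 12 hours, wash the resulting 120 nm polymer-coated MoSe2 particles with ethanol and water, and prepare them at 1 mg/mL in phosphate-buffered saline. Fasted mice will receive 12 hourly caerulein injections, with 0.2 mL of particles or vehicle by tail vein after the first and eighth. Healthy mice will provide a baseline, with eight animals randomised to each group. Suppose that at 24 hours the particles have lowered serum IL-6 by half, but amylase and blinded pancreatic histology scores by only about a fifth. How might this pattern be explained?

I would start with what separates the treated mice from the vehicle group. Both receive the same fasting, caerulein and fluid, so those effects should cancel, but particle behaviour would not. Salt could screen their charge and produce clumps that lodge in the lungs. However, such long polyvinylpyrrolidone chains stabilise particles mainly by steric repulsion, which physiological salt barely weakens. Substantial aggregation would require much of that coating to be lost, which is unlikely with ordinary washing.

Particles remaining in serum could also adsorb IL-6 or disturb its assay, an error that neither vehicle samples nor standards would share. Yet the total dose is only 0.4 mg, and the last injection comes about 17 hours before sampling. Most should by then be in the liver and spleen, and the diluted remainder is unlikely to hide half the signal. Assay interference also could not improve blinded histology.

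The likeliest explanation is that the particles dampen inflammation more than they prevent the initial acinar injury. Caerulein directly overstimulates acinar cells, causing enzyme activation and leakage through processes that depend only partly on oxidants. IL-6 comes from an amplified, redox-sensitive response, much of it in macrophages, which readily take up particles of this size. Amylase also tracks severity poorly, and histology scores are coarse, so the percentages need not match. She can reasonably report a marked anti-inflammatory effect with modest pancreatic protection. Measuring oxidative damage and molybdenum in pancreas, liver and spleen would test the antioxidant mechanism and show where it probably acts.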